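When does an inhibitor's effect measure its target's role? In sea urchin embryos, a little Smad6 inhibits the signal BMP, but slightly more also suppresses responses to Nodal. BMP-dependent markers vanish in either case, so only staining for a Nodal target shows whether inhibition was selective.

In zebrafish hearts, JNJ303 lengthens the electrical beat, as a potassium channel blocker should. Yet it barely inhibits the intended fish channel, and probably acts on something unidentified. In both cases, seeing the expected change conceals an action elsewhere.

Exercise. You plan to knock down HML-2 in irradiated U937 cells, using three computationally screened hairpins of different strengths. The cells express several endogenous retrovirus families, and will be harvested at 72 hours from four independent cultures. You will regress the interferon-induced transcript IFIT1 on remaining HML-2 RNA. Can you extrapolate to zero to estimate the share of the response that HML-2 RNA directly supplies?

Solution. The regression records only the intended target, so anything that declines in step with it is absorbed into the slope. HML-2 corresponds to BMP or the potassium channel, and the other families to the unmonitored second target. If they fall and also stimulate interferon, the extrapolated share will be too high.

HML-2 hairpins can lower distant families that they aren't predicted to bind, though this is known from only one line. Interferon or NF-κB feedback may be responsible, so a weak hairpin, unlike a low Smad6 dose, need not be selective. Before fitting, assay about five other expressed families, irrespective of relatedness, for each hairpin with and without irradiation. Calculate 2^(−ΔΔCt) with confidence intervals. If they fall, abandon the extrapolation, and report IFIT1 as responding to a reduction in several families after targeting HML-2.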